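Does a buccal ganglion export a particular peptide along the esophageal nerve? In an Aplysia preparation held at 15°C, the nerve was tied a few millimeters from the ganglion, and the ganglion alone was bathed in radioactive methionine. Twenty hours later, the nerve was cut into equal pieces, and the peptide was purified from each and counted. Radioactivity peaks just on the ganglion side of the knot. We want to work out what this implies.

The signal in each piece equals its starting signal, plus arrivals, minus departures and breakdown. With immunostaining, stored peptide makes the starting term large, and arrivals may never show. One then waits three days in the living animal for disconnected axons to fade.

Here the signal is radioactivity, so the starting term is zero. Labeled peptide is made in the ganglion, travels outward and stops at the knot. A peak therefore measures arrivals, and nothing needs to degenerate. Accept the twenty-hour result as showing that the ganglion exports this peptide.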